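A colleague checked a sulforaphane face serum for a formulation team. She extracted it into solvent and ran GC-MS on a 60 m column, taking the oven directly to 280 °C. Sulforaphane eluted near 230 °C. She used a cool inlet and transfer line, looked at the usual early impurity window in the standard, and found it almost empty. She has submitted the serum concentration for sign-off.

I would request a rerun. Elution that hot on a long column can convert much of the sulforaphane to 3-butenyl isothiocyanate (3-BITC). The early window reveals only what formed in the inlet. Material formed during separation arrives as a broad rise just before sulforaphane, so she should display m/z 113 across the standard's full chromatogram and examine the spectrum there.

The essential correction is to park the oven at 150 °C until sulforaphane has fully emerged. Allow about 14 minutes on a 30 m column and considerably longer on hers. Any remaining rise calls for a lower temperature. Her other cooling is unnecessary: a 225 °C inlet split 20:1 and a 250–290 °C transfer line cause very little damage.

After eliminating the rise, she should confirm that 100 × 3-BITC area / (3-BITC area + sulforaphane area) is below 1, then recalibrate with an internal standard. These conditions lack full validation, so she should also check recovery from spiked serum. Extracts below roughly 25 µg/mL need LC-MS/MS.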